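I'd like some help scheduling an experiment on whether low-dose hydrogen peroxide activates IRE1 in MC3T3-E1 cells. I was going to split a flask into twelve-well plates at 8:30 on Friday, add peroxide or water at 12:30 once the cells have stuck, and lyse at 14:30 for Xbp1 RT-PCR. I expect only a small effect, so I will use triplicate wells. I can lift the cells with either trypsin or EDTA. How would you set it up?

Move the seeding to Thursday morning. Passaging alone makes these cells splice Xbp1 substantially, with a maximum about 6 hours later, exactly when you meant to lyse. Your water controls would probably show a clear spliced band that could mask a small peroxide effect, and neither triplicates nor subtraction would give you a resting baseline. By 24 hours, this splicing has subsided. Use either lifting reagent, since the response goes with spreading and happens with both.

On Wednesday, set up a sparse reference culture and leave it alone. On Thursday, seed all experimental wells on the same plastic before noon, noting the time and plate type. Allow for daily doubling so that they stay subconfluent.

On Friday, start a 2 mM DTT positive control at 8:30 in a spare Wednesday well. Add peroxide or water at 12:30, and lyse everything at 14:30. Amplify across the 26-nucleotide intron, calculate spliced/(spliced + unspliced) from the band intensities, and report control fractions with fold changes. If the water wells show more splicing than the untreated Wednesday culture, repeat with a longer rest.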